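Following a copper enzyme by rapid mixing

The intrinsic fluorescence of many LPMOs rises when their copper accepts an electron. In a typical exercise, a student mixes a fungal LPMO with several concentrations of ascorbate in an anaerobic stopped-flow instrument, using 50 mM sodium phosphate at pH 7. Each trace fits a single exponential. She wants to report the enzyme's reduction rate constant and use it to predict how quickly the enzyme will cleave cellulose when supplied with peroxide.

The constant she obtains describes the enzyme in phosphate. For some LPMOs it is about a tenth of the value in MOPS, and even excellent fits give no warning. Nor does a tenfold slower reduction imply tenfold slower cleavage, because a reduced enzyme typically makes around twenty cuts before needing another electron. Reduction, initial rate and lifetime require separate comparisons.

1. Exchange portions of one preparation into MOPS, phosphate and Bis-Tris. Match pH and temperature.

2. Record anaerobic traces in each, with ascorbate in excess. Plot the observed rate constant against ascorbate concentration. The slope is k_red.

3. Follow polysaccharide turnover in each buffer by peroxide electrode or rapid quenching, starting near 100 µM ascorbate and 50–100 µM H₂O₂. Dilute the enzyme until the initial slope is resolved, to about 50 nM for a fast enzyme. Divide the slope by enzyme concentration to obtain v.

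4. Compare k_red × [ascorbate] with v/n, where n is cleavages per reduction. If the first greatly exceeds the second, reduction is not limiting. For illustration, v = 10 s⁻¹ and n = 20 require 0.5 reductions per second. A reduction rate of 50 s⁻¹ could fall tenfold with little consequence, whereas one of 2 s⁻¹ could not.

5. Vary ascorbate over 25–800 µM and substrate separately. Scarce or inaccessible substrate lets peroxide reoxidize the copper, lowering n. A buffer difference that widens as either falls suggests limiting reduction. This dependence is established for cyanide and only inferred for phosphate.

6. Let the curves finish and compare total turnover. If one flattens with peroxide remaining, add fresh enzyme. Renewed consumption indicates inactivation, which phosphate can hasten without changing the initial rate.

Report all three quantities for each buffer. The evidence is confined to two enzymes at one pH, one of them barely affected, so no general conversion factor exists.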